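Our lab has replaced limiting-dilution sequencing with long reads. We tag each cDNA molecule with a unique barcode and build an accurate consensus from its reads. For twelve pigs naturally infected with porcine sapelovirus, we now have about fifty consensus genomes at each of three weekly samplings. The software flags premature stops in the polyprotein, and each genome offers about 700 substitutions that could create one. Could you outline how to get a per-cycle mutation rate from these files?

Your barcodes identify separate molecules, but separate molecules can carry the same inherited mutation. A genome with a stop may keep replicating, probably with proteins supplied by intact neighbours in its cell. Counting all flagged genomes would therefore overstate the rate whenever such descendants are sampled.

1. Look for host editing, especially excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If it is present, estimate a separate rate for its targets. Repeats there can be independent, so merge them only with evidence of common ancestry.

2. At the other sites, compare each genome with its founder lineage's consensus. Log the pig, lineage, week, position and substitution for each single-base stop.

3. Combine all three weeks for each pig, and count each distinct position and substitution once to obtain N. This is the essential step, because cleaning each week separately misses persistent stops. Keep matches from different pigs or clearly different founders separate.

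4. Obtain T by summing possible stop-creating substitutions at the retained sites over all consensus genomes, including identical ones with different barcodes.

5. Calculate μ = 3N/T, which assumes equally likely substitutions, and attach an exact Poisson interval.

6. Check your depth. Expected chance matches per pig are about R × n(n−1)/2 × (μ/3)². With R = 700 possible substitutions, n = 150 genomes and a provisional μ of 0.00003, that is about 0.0008 pairs, so merging loses almost nothing. Repeat this with your own estimate. It does not hold at hotspots, and far deeper sampling would make independent matches likely.

7. Publish the repeats and the unmerged rate too. Persistence and shared linked changes support inheritance, whereas one stop appearing in many pigs suggests a hotspot or platform artifact.

Treat the result as a probable overestimate. Barcodes cannot correct reverse transcription errors, and even a stop observed once may be inherited.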